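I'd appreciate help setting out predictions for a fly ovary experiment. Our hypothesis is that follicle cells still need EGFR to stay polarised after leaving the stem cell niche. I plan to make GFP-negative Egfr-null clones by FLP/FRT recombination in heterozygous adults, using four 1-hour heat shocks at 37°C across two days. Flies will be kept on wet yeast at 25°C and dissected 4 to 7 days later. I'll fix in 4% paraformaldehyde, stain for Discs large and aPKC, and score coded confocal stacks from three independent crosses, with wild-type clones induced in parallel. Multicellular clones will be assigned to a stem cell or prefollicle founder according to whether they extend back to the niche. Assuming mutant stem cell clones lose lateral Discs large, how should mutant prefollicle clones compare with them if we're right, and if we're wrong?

I picture a prefollicle cell just after the division that leaves it without Egfr. It still has its parent's receptor and message, so could those keep it polarised until fixation? They would have to last at least four days, while activated receptor is internalised and degraded over hours and the cell divides roughly every ten to twelve hours. Four or five divisions alone dilute its inheritance about 16- to 32-fold. Stem cell clones date from the same heat shocks and have lost Discs large by then, so leftover receptor is an unlikely explanation for a normal, sizeable prefollicle clone.

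Meanwhile, the cell's descendants are carried out of the germarium. In a well-fed female, they will mostly sit in middle or late egg chambers by dissection, and many will have left by day seven. That makes the earlier dissections more productive and means I should compare clones at matching stages, but it leaves cells that have spent days dividing without the gene, which is the state I want.

I also picture a mutant stem cell losing its place in the niche. Its descendants would become disconnected and be scored as a prefollicle clone, carrying their defect with them. This could contribute some abnormal clones, especially later. However, dividing prefollicle cells outnumber stem cells, and displaced stem cell clones should tend to be larger and more anterior, so they are unlikely to dominate at days four and five.

If the hypothesis is right, I expect mutant prefollicle clones to lose lateral Discs large much as stem cell clones do, probably with disturbed apical aPKC, including in compact clones at the earliest dissections. If it is wrong, most should retain lateral Discs large and apical aPKC like wild-type clones, placing the requirement in or just beyond the stem cell. A few large, abnormal, disconnected clones would not overturn that reading.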